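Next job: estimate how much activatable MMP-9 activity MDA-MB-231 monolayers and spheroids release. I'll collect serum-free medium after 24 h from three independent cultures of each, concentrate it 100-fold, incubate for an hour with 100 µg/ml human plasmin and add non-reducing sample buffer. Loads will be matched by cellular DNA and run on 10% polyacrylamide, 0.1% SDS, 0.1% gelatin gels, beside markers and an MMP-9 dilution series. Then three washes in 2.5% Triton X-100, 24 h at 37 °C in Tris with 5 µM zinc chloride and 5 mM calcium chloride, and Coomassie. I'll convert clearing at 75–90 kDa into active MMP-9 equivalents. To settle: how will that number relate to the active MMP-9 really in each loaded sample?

It helps to compare what goes into each lane. If your medium contains roughly 0.1–10 ng/ml MMP-9, concentrating it 100-fold and loading 10 µl gives about 0.1–10 ng. The same volume carries about 1 µg of plasmin, a hundredfold excess or more. Other proteases released by the cells are probably minor beside that addition.

Plasmin digests gelatin, and without reduction its chains stay linked and run at roughly 75–85 kDa. That falls inside your window, on top of active MMP-9 at about 82 kDa. Nothing in your procedure removes or irreversibly inhibits it, so it will recover activity in Triton and digest for 24 hours. Even at 1% of MMP-9's activity per unit mass, it would contribute around 10 ng equivalents, matching or exceeding your likely signal. A microgram could also exhaust the local gelatin, making blank subtraction unreliable. If you match DNA by varying the loaded volume, you will vary the plasmin too, potentially creating a false difference between monolayers and spheroids.

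There is also a second upward bias. These cells release TIMPs, which concentrate with MMP-9 and can inhibit it after activation. SDS separates those complexes, so enzyme that was inhibited in the tube clears gelatin in the gel. This could be substantial if TIMP levels approach or exceed those of MMP-9.

Your number will therefore overestimate active MMP-9, probably greatly, and may mostly measure plasmin. After activation, inactivate the plasmin irreversibly with AEBSF or PMSF before adding sample buffer, and include aprotinin during development. Confirm that an identically treated plasmin-only lane is blank and that EDTA abolishes the sample bands on a parallel gel. The remaining 82 kDa band estimates processed MMP-9. For net activity in the sample, use an MMP-9 immunocapture activity assay under native conditions.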